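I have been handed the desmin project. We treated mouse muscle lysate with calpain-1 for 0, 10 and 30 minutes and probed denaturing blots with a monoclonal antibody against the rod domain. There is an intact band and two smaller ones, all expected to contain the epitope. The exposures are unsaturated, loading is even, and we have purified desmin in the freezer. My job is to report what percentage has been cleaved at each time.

A fragment can give much more or much less signal per molecule than its parent, even with the whole epitope present. Dividing the lower bands by the lane total could therefore mislead me, however good the exposures are. The evidence for this is qualitative and comes from another protein, so I need to measure it for desmin.

I will digest purified desmin, identify the products by mass spectrometry, and run matched loads for Coomassie staining and blotting, within both linear ranges. For each form, stain intensity divided by sequence-calculated mass gives approximate relative moles, n. Its blot intensity divided by n gives its response factor, r.

Next I will spike the digest into already denatured muscle lysate to check those factors and find each fragment's detection limit. Each experimental intensity I then becomes 100 × (I/r)/Σ(I/r), a percentage of the three forms tracked. That calculation should also recover the stained composition of a separate digest.

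Until this is done, I can only report how each band changes over time.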